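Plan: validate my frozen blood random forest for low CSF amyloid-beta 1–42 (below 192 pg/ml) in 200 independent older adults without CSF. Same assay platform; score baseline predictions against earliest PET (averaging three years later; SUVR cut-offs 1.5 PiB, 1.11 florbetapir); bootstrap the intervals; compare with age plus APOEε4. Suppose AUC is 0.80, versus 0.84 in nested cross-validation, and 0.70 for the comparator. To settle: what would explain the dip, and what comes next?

Before explaining a drop of 0.04, I want to know whether it exceeds ordinary sampling variation. With 200 people and a reasonable balance of positive and negative scans, an AUC of 0.80 has a standard error of roughly 0.03, giving a 95% interval of about 0.74 to 0.86. The cross-validated 0.84 has its own uncertainty, so the gap is only around one standard error.

I then consider the changed outcome. The model learned low CSF amyloid at baseline, but is being scored against PET about three years later. CSF can become abnormal before PET, some people will convert during the wait, and the two tracer cut-offs will not classify borderline cases identically. These mismatches could plausibly cost a few hundredths of AUC. To invalidate the exercise, they would have to relabel a large share of participants, which is unlikely because the two measures agree in most people and amyloid accumulates slowly. The delay could even help, by letting PET catch up with CSF.

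Could the model have overfitted, or met a different population? Nested cross-validation already accounts for tuning, and the shared platform limits assay differences, although a different mix of ages and diagnoses could shift the AUC. A serious failure to transfer should erode the advantage over age and APOEε4, yet that is 0.10 in the same people against the same scans.

I would read this as successful independent validation for predicting later PET positivity, with indirect support for the original CSF target. The dip is compatible with chance, perhaps with a contribution from the changed outcome, and these figures cannot apportion the causes. Next, I would bootstrap the paired 0.10 advantage, check calibration and predictive values at the prespecified threshold, and examine performance by tracer and scan delay. Then I would take the model, still frozen, into a prospective cohort from the intended screening population, with blood and CSF or PET collected close together.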